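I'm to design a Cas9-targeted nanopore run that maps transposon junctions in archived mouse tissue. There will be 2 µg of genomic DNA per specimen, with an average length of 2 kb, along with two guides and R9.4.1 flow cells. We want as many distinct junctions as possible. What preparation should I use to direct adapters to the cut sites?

My reflex is to dephosphorylate, but that removes just one of an end's two ways of joining, and I'd be counting it as wholly unreactive. High concentration can make up for a badly weakened interaction. I think of control proteins carrying a tethered, point-mutated binding motif: the mutation abolishes normal pairing, yet the tail can still inhibit fully, probably because it's held so close to its site.

My high concentration comes from fragmentation. I get 3 × 2 µg ÷ 2 kb, or 3 pmol of ends, fifteen times the figure for 30 kb DNA. That resembles amplified cDNA, where dephosphorylation alone leaves over half the pores showing adapter, apparently through ligation to 3′ hydroxyls. For archived DNA this is only a suspicion, but it would make me undercount junctions.

I'll try one specimen with and without blocking. Before the phosphatase, the blocked portion gets 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, followed by heat and bead cleanup. Both portions get thermolabile protease after cutting, since removing Cas9 roughly quadruples cDNA yields. If I'm right, the first 30 minutes should show heavy adapter occupancy only in the unblocked portion, and I'll block every specimen.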